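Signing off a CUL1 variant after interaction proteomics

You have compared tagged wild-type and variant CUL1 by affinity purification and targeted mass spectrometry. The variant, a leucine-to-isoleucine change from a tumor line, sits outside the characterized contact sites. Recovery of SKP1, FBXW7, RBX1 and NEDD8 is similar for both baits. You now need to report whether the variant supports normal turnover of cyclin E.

These readings describe ligase assembly and leave substrate capture unmeasured. Even a conservative scaffold change can apparently weaken binding between the substrate-binding subunit and its target, so a normal profile can accompany little or no degradation. Work through the following steps, giving most attention to 2 and 4.

1. Measure activity with empty vector, wild type and variant at matched CUL1 and FBXW7 expression. With S as normalized cyclin E abundance, calculate (S_vector − S_variant)/(S_vector − S_wild-type). One means wild-type behavior and zero means no effect. Titrate to a nonsaturating dose at which wild type clearly lowers cyclin E. If the wild-type ligase does not control it in your cells, this procedure does not apply.

2. Switch the bait to FBXW7 and purify it from all three conditions. Inhibit the proteasome briefly beforehand and confirm similar cyclin E inputs, because leftover substrate can hide weak binding. Divide cyclin E peptide signal by FBXW7 peptide signal.

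3. Read that ratio alongside your assembly data. A reduction relative to wild type suggests an intact ligase that recruits poorly. If recruitment is preserved but degradation fails, assay ubiquitin transfer.

4. In the original tumor line and several wild-type lines, separately deplete CUL1, deplete FBXW7 and inhibit the degron kinase GSK3. Confirm that each treatment worked. Cyclin E should increase where the pathway operates, and no increase suggests that it was already inactive. Check FBXW7 and the degron for mutations too.

5. Establish that abundance reflects turnover by measuring half-life, ubiquitination and mRNA, with degron-mutant cyclin E as a negative control. Restore wild-type CUL1 or correct the allele to test causation.

This failure mode rests on qualitative evidence from one variant of another cullin, and its structural basis is unknown. Do not presume that your variant is defective, and limit your report to the substrate tested.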